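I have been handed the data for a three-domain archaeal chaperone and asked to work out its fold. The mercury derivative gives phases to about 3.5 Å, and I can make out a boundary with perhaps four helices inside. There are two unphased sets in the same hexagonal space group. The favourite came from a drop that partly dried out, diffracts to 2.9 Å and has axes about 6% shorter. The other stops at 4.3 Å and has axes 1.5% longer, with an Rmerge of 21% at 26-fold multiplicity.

Averaging between crystals helps only if the density inside the mask matches and the starting operator is nearly right. Drying may have swung these domains apart or together, which no single operator can undo, and my map is too crude to give me one per domain.

So I will start with the 4.3 Å set. Its Rpim is about 21%/√25, or 4.2%, which is fine if the outer-shell I/σ holds up. I will density-modify, mask my tentative helices, check the indexing and run DMMULTI with the partner's amplitudes and sigmas, refining from a near-identity operator. I am hoping for recognisable folds, though probably no side chains.

Then I will cut out each domain's improved density and use the pieces as separate molecular-replacement models against the 2.9 Å data. If they join sensibly and their combined phases make every domain interpretable, I will build and watch Rfree.

Shrinkage does not prove bending, and this order has little evidence behind it, so I can also average with the favourite and compare the maps.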